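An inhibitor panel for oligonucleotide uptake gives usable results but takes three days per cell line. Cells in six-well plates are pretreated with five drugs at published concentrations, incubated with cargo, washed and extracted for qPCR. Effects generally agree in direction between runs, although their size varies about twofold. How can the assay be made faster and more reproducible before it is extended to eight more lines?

I would move to 96-well plates and read fluorescent cargo by flow cytometry, keeping qPCR to confirm hits. After overnight seeding, each run takes one day, and several lines can run together.

- Seed about 10,000 to 20,000 cells per well, aiming for 70% confluence. Fix the passage range and serum lot, since both affect uptake.
- Use single-use drug aliquots and matched solvent. Pretreat for 30 minutes, then add cargo for one to two hours with the drugs still present.
- Test half, one and two times each published dose in triplicate with a viability dye, because toxicity differs between lines.
- Stop with cold washes, including heparin at about 0.1 mg/mL, then trypsinize to reduce surface signal.
- Subtract a 4°C binding control and express results relative to vehicle on the same plate.
- Include transferrin and 70 kDa dextran to check inhibition of clathrin uptake and macropinocytosis.

If a label alters uptake or gives too little signal, keep qPCR but lyse directly in the wells, with a spike-in and a genomic reference. That removes extraction, a likely source of both delay and variation. If only a few percent of a line's cells take up cargo, use doses that damage far fewer cells than that, since cargo leaking into them can mask inhibition in qPCR.

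Compare the old and new formats on your current line first, then include that line in every batch. Twofold variation is common with these drugs, so plan on three independent runs per line.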